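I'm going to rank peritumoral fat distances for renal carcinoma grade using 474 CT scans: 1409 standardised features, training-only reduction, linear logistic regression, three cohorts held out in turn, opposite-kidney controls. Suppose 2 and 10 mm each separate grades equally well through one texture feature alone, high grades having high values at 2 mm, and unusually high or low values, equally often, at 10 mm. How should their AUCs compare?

I start with what the AUC responds to: how often a high-grade tumour receives a higher model score than a low-grade one. The feature reflects variation in CT attenuation in fat, but linear logistic regression can only turn it into a steadily rising or falling score. At 2 mm, that suits the pattern. At 10 mm, high grades occupy both tails, so any slope ranks half of them correctly and half incorrectly. Standardising does not fold those tails together, and selection by mean difference or LASSO would probably discard the feature.

Could another of the 1409 features rescue it? One would have to track distance from the middle of that distribution, and I cannot count on that when only one feature carries the separation. Scanner noise or tumour edge blurring into the fat could also mimic texture differences. Held-out cohorts and opposite kidneys help with acquisition effects, though not edge blurring, and neither fixes the model's shape.

If the 10 mm fat held no grade information at all, I would see an AUC near 0.5, much like an uninformative opposite kidney. That is exactly what this informative feature would produce.

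So I expect 2 mm to score well and 10 mm to sit near 0.5, despite equal separability. Before ranking distances, I would allow squared terms or splines at every distance, in both selection and fitting, using training data only. The two held-out AUCs should then be similar.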